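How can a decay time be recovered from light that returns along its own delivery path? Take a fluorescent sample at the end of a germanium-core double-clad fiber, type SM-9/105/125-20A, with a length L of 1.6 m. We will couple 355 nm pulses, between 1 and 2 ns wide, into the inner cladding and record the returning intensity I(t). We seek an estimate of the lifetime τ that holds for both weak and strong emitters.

Begin with the sample's photons. Traveling out and back costs about 10 ns per meter, or 16 ns here. Include this in the instrument response's mean time, T. Emission adds an average wait of τ, so sample light is centered at T + τ.

The fiber adds spectrally overlapping light, centered earlier by an interval Δ. This may come from ultraviolet light entering the core at the launch end, or perhaps from the outer cladding nearby. With sample area S and background area B, the complete trace is centered at

T + τ − ΔB/(S + B).

Simply subtracting T therefore underestimates τ, increasingly so as S falls. For Δ = 16 ns, a one-eighth background share costs 2 ns.

If the background ends before a time g and the sample pulse starts after it, summing only over t > g eliminates B:

τ = Σ[t × I(t)] / ΣI(t) − T.

Test that condition in each channel at working power, using a blank and the weakest sample. When the blank is unsaturated and clears in time, place g in the valley and use this formula.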